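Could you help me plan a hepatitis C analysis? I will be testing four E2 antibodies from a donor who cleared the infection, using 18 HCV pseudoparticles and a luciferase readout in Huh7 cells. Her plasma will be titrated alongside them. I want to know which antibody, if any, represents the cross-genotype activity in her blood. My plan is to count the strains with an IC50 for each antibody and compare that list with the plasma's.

Look at the shapes of the curves before you count. An antibody that levels off below 50% never yields an IC50, even if it acts on nearly every strain the plasma does. The HIV-1 antibody CAP248-2B behaves this way in TZM-bl assays, where it looks narrow at IC50 but agrees with donor plasma at a 20% cutoff. That agreement cannot be taken for granted in HCV, so this plan tests it directly.

1. Titrate an irrelevant antibody and a couple of weak HCV neutralizers beside your four, in replicate and at matching concentrations.

2. Identify the plasma-sensitive strains. The HIV-1 convention is an ID50 beyond 1:100. Check that uninfected plasma is negative by that rule in your system.

3. Examine each of those strains that lacks an antibody IC50. Raise the dose if inhibition is still increasing. Dilute further if it is constant but above the irrelevant antibody. Call the strain resistant if the two are indistinguishable. This reveals overlooked activity without telling you what the plasma targets.

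4. If curves climb and then flatten between 20% and 50%, clearly above the control, score all 18 strains at absolute IC20. This is the change that could reverse your ranking. Read the concentration at which background-subtracted luminescence falls to 80% of the virus-only wells, and make sure your software is not reporting 20% of the fitted maximum. If the curves approach full inhibition, stay with IC50.

5. Validate the lower threshold. Set aside calls on strains where the irrelevant antibody reaches 20%, and confirm that your weak neutralizers still look narrow.

6. Compare the antibody and plasma lists, then calculate Spearman's correlation between IC20 and reciprocal ID50. You are looking for substantial overlap and a strong negative relationship.

7. Present maximum inhibition, IC50 and IC80 as well.

Take any antibody that passes the controls and follows the plasma into epitope mapping, and keep searching the plasma for additional specificities.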